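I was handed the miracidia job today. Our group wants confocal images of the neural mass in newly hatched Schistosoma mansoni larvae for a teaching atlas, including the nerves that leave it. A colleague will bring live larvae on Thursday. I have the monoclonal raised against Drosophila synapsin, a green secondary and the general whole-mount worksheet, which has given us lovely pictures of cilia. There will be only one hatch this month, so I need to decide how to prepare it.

First I must check that worksheet for Proteinase K and strike it out. In cercariae the enzyme impairs synapsin staining, probably by cutting the epitope. Even a short digest often wipes out neural tubulin labeling while leaving flame cells bright, so our lovely cilia offer me no reassurance.

The detergent-only synapsin preparation also works in miracidia. I will fix for 2 hours in 4% formaldehyde, rinse in PBS with 0.3% Triton X-100, and use 1% SDS in PBS for 20 minutes at room temperature. Then I will rinse, block for about 2 hours, and leave the primary on overnight at 4 °C. After washing for over 2 hours, I will add secondary at 1:400 for another cold night.

If the neural mass looks faint, I will try tyramide amplification on reserved larvae. Digesting to improve access could destroy what I want to see.

Support for this recipe is only qualitative, so I will inspect a few larvae before mounting the rest. I cannot assume it extends to adults or other synapsin antibodies.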